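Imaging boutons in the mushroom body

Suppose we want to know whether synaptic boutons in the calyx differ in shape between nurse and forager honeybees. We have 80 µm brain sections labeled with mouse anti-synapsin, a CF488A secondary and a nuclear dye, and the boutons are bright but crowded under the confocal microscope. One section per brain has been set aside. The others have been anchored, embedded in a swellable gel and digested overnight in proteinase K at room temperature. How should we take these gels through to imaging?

Stain them again, with both antibodies, before expanding them. Moving straight to water can give dim images because gelation and digestion remove fluorescence, and a linear expansion E dilutes the remainder by E³. Threefold swelling alone means a 27-fold dilution.

Although proteinase K cleaves epitopes, it can leave enough binding sites for a substantial gain. Surviving epitopes may become more accessible, or fresh secondary may attach to retained primary fragments.

Allow at least four extra days. Wash out the protease with PBS, then repeat the original primary incubation, which for synapsin is 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. Wash, and apply secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C. Wash again and expand through six 15-minute water changes. Divide measured lengths by each specimen's E, the ratio of expanded to unexpanded mean nuclear diameter.

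The evidence for the gain is qualitative, so keep a once-stained gel from the same brain for comparison at matched settings.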